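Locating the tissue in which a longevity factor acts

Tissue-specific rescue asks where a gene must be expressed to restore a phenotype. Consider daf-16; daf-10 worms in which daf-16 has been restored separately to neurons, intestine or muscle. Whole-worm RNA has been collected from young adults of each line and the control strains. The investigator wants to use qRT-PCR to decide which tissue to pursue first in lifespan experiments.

Ranking tissues by sod-3 and mtl-1 could make every rescue look ineffective, because daf-10 young adults induce neither even with daf-16 intact. Their signature consists mainly of lowered DAF-16-repressed transcripts.

Include dod-24, dod-17 and C32H11.4, and average −ΔΔCt separately for repressed and induced targets. Since DAF-12 and bacteria also influence these markers, match the food and test daf-10's effect in daf-16 and daf-12 null backgrounds. Evidence for the markers is limited, so confirm that repression weakens significantly without daf-16. Then prioritize tissues that restore repression, remembering that whole-worm RNA can miss local responses.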